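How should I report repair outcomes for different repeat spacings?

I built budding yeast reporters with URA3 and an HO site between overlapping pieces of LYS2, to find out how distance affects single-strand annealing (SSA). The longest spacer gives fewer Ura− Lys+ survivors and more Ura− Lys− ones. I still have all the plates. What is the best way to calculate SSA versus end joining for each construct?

**Best answer:** Genotype the Ura− Lys− colonies before calculating anything. Lack of growth without lysine does not prove that LYS2 was never restored, so your apparent end joiners could include many SSA events. This is known from limited work with a different reporter, and yours may be true end joiners. Sequencing will tell you.

Take 10–20 or more per construct from the nonselective plates and read their junctions, using the parent and Lys+ clones as controls. Whole LYS2 with the spacer gone is SSA. End joining needs a sequenced end-joining junction, and no band means no call.

With f as the SSA share of those tested, use (Ura− Lys+ + f × Ura− Lys−) / all survivors. Adjust for uninduced background and quote binomial limits on f.

Your long spacer may also just take longer to repair. Check by qPCR for the restored junction over time, relative to each construct's late value. Measure HO cutting in the same samples, because a late break also makes a late product.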